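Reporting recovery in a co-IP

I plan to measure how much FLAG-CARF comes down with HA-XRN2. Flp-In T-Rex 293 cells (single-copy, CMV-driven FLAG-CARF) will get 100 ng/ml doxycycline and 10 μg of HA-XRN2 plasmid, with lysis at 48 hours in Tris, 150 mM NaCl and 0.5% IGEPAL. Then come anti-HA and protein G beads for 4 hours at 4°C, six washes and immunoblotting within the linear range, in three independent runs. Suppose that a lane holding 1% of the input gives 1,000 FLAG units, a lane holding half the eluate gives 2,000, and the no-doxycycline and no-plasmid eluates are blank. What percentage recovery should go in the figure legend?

Let's put both lanes on the same footing. If 1% of the input gives 1,000 units, the whole input holds 100,000. If half the eluate gives 2,000, the whole eluate holds 4,000. Now we can ask whether anything else contributes to that signal.

The beads, tube walls or anti-HA could retain FLAG-CARF directly, and antibody chains shed during elution could appear on the blot. To matter, these would have to supply an appreciable share of the 2,000 units. But the no-plasmid sample contains FLAG-CARF, meets the same surfaces and antibody, and is blank. The blank no-doxycycline eluate likewise excludes cross-reaction with HA-XRN2.

Next, the detergent and six washes could strip off some bound CARF, while untransfected cells contribute CARF with no bait to capture it. Both could lower the yield substantially, but we are reporting what this procedure recovers, so neither calls for a correction.

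Finally, doxycycline induction and 10 μg of plasmid may push both proteins above native levels and favour binding. That would matter if we claimed that this fraction of endogenous CARF is bound in cells. It cannot change the measured recovery of the tagged protein.

So we report 4,000 divided by 100,000, which is 4%. The legend can read, "Approximately 4% of input FLAG-CARF was recovered with HA-XRN2; lanes contain 1% of the input and 50% of the eluate." We calculate this separately for each of the three runs and give the mean and spread.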